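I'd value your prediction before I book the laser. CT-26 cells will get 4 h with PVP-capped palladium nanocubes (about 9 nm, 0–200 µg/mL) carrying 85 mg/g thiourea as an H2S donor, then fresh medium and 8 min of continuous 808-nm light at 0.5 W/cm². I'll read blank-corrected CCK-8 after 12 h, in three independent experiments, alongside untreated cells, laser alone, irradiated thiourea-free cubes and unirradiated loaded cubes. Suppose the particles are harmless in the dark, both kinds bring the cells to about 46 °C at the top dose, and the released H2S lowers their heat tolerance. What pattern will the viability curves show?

Your top dose gives at most eight minutes near 46 °C, including the warm-up, which should injure CT-26 cells substantially without killing them all. That leaves room for H2S sensitisation to show.

I did consider singlet oxygen, since palladium surfaces can activate adsorbed oxygen. To hide your effect, it would have to make the thiourea-free cubes kill nearly everything or offset the sulfide's contribution. Under modest continuous 808-nm light, the absorbed energy should go overwhelmingly into heat, and your irradiated thiourea-free cubes capture any extra killing. Thiourea is also more likely to suppress oxidants than to add them.

Sulfide can reduce the CCK-8 reagent and inflate apparent viability, but after 12 h free sulfide should have escaped or oxidised, so I expect little distortion.

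I'd book the laser. Laser alone and unirradiated loaded cubes should stay near 100% of untreated cells. Irradiated thiourea-free cubes should give a dose-dependent decline with partial killing at 200 µg/mL, and irradiated loaded cubes should decline earlier and further. Expect those two curves to start together and separate at the middle to upper doses, where heating becomes stressful enough for reduced heat tolerance to matter.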